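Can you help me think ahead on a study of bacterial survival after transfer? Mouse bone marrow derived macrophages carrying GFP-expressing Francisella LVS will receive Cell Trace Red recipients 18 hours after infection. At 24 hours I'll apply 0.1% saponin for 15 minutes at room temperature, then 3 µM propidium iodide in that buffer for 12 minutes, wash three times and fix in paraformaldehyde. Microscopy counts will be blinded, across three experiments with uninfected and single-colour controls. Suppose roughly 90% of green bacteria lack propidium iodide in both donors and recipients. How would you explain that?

Saponin opens cholesterol-containing host membranes while sparing bacterial membranes, which lack cholesterol. Propidium iodide can then enter the macrophage and stain bacteria whose own membranes are damaged. Because you stain and wash before fixing, the result reflects their condition before fixation.

Could the unstained bacteria simply be out of the dye's reach? That would require host membranes to stay sealed, but 15 minutes in 0.1% saponin is ample to open the plasma membrane and generally opens endocytic vacuoles too. Saponin remains present during staining, and so small a dye crosses a cell in much less than 12 minutes. The roughly 10% of bacteria that stain also show that dye is arriving, as should the macrophage nuclei in the same images. Poor access is therefore an unlikely explanation.

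About 90% of the GFP-positive bacteria have intact membranes and are, by this measure, alive in both populations. Bacteria acquired by recipients appear to survive transfer, with viability similar to those in donors during the first six hours of co-culture.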